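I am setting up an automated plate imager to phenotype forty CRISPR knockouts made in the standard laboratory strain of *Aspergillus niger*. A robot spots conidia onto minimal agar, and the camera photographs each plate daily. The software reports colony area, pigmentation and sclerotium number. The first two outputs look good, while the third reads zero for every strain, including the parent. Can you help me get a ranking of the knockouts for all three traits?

Give sclerotia their own plates. This parent normally makes essentially none, so no camera can detect a loss. Spread 25–100 conidia per 9 cm plate on malt extract agar with 1% (v/v) Triton X-100, grow for six days at 30°C, and image the colony margins, where sclerotia should now be plentiful. Adding detergent to your minimal agar will not work, nor will using complete medium. Check the automated counts under a stereomicroscope. Rank adequately growing knockouts against a responding parent on the same batch, and keep your current plates for area and pigmentation.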